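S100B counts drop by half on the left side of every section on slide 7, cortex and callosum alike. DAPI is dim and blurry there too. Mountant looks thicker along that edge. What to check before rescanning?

Check whether the coverslip is sitting tilted on that thick edge of mountant. Extra mountant can shift the focus and blur the image, which would explain both the poor DAPI and the lost S100B cells. Hold the slide edge-on to the light, then refocus by hand on the left and right of one section, noting the z positions.

- If the left becomes sharp and bright, the scan missed the focal plane. Add focus points on both sides of every section, or widen the stack to cover the tissue with a few microns to spare. Make sure the slide sits flat in its holder too.
- If it stays blurry at best focus, look for mountant or dried oil on top of the glass. Clean it with lens tissue and 70% ethanol once the coverslip is secure, and check the objective.
- If the glass is clean and it's still blurry, the mountant is probably too thick, so remount. For aqueous mountant, remove any sealant and soak in PBS until the coverslip slides off unaided. Use a fresh #1.5 coverslip with just enough medium to fill it, and let it set flat in the dark, overnight for a hardening type.
- If nuclei are sharp but still dim after that, the tissue may have dried or been poorly covered during staining. Restain, or use a spare section from the same animal.

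Because the same side of every section is affected, also look for lifted left edges while the coverslip is off or as you focus through. Try one section on the scanner before committing to the whole slide, with the same exposure and threshold as the rest of the batch. DAPI sharpness and nuclear density should match between sides before you trust the S100B counts.

Leave the current slide 7 counts out of the analysis, and glance at the other slides mounted that day.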